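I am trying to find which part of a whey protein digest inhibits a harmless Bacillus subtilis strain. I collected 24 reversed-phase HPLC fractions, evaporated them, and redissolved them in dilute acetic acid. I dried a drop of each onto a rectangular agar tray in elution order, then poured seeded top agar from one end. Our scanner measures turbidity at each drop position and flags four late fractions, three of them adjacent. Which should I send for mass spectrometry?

You poured liquid agar over peptides that were already lying on the surface. Any that penetrate agar poorly could have been carried onto other positions, so one active fraction might account for several flags. Adjacent fractions can also share a peptide, and your scanner cannot distinguish these possibilities.

First, view the full tray image with the pouring end marked. Look for tails and stray clear patches, including between measurement positions, and leave any fraction they cross unassigned.

Then reverse the order of assembly, which is the most useful change. Let the seeded overlay harden and apply about 5 µl of each fraction in serial dilutions. Include all 24 if the source remains doubtful, plus the acetic acid alone, which can itself inhibit. Submit fractions that reproducibly inhibit beyond that blank, comparing them by their last active dilution.

Such movement is inferred from a few bacteriocins and may not apply to whey peptides. To check, repeat your original procedure with one fraction per tray and a blank tray, pouring duplicates from opposite ends.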